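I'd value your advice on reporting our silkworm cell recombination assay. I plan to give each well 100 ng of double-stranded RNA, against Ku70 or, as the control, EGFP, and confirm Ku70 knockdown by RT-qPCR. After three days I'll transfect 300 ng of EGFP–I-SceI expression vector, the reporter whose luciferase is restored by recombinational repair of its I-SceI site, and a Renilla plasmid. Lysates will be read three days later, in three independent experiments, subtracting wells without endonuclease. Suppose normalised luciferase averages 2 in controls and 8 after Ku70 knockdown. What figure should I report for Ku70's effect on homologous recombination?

Dividing 8 by 2 gives fourfold, but I should ask what produces the light. Luciferase depends both on how many reporters are cut and on how those breaks are repaired, so the comparison requires equal endonuclease in both groups.

Here the control double-stranded RNA targets EGFP, and the endonuclease is expressed as an EGFP–I-SceI fusion. Control cells will have had three days to load silencing machinery against that very transcript, and cleaving its EGFP portion eliminates I-SceI production too. Ku70 wells face no such suppression. Renilla lacks the target sequence, subtracting endonuclease-free wells removes only background, and Ku70 RT-qPCR says nothing about cutting.

Could this explain the whole difference? If signal roughly tracks cutting, a 75% loss of endonuclease would suffice, which is well within ordinary RNA interference. I could therefore see 2 versus 8 even if Ku70 had no effect. Reduced end joining may really favour recombination, but these data cannot separate that contribution.

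I would report no figure for Ku70's effect from this design. I would use a control RNA matching none of the plasmids, such as lacZ if absent from them, confirm comparable EGFP–I-SceI expression by fluorescence or immunoblot, and report the ratio against that control.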